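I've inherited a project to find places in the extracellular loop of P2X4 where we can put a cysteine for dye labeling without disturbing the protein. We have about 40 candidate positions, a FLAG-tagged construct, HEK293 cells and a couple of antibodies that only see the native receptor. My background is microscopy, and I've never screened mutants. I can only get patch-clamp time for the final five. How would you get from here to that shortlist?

I'd screen all 40 for surface expression and folding, test the survivors for labeling, then use calcium imaging to pick five. Most of this can be done on your microscope.

First check the positions on a P2X4 structure, favoring exposed side chains away from the ATP pocket, subunit interfaces and glycosylation sites. Leave the ten native ectodomain cysteines alone, since they form five disulfides, and avoid their immediate neighbors. Order the mutants or make them by site-directed mutagenesis, and sequence each one.

Transfect about 100 ng per well in coated 96-well plates, with wild type and empty vector on each. After 24 to 48 hours, stain live cells on ice with each conformational antibody, then fix, permeabilize and stain FLAG for total expression. Keep mutants with antibody-to-FLAG ratios above roughly 70% of wild type across three transfections. Pilot this on wild type, because P2X4 sits largely in lysosomes. If the surface signal is weak, the Y378A trafficking mutation helps, provided you use it throughout.

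Next, label live cells with a membrane-impermeant maleimide, ideally your final dye, starting at 10 µM for 10 to 20 minutes in serum-free saline near pH 7.2. Other surface proteins will label too, so confirm specificity by FLAG immunoprecipitation and in-gel fluorescence against wild type. If labeling is poor, try a brief, mild reduction followed by thorough washing, and check that wild type still functions afterward.

For the best ten or so, compare ATP dose responses from about 0.1 to 100 µM, with and without labeling. HEK293 cells have their own P2Y calcium responses, so deplete stores with thapsigargin first and include empty vector controls. Potentiation by 3 µM ivermectin helps identify the P2X4 component.

Patch the five that label best while responding most like wild type, spread across different parts of the ectodomain, and keep two reserves.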